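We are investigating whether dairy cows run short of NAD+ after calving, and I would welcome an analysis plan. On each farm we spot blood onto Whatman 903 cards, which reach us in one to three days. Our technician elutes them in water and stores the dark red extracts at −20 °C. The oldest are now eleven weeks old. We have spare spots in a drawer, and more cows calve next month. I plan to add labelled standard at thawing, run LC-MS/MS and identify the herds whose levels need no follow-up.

Each number from those tubes will be the product of two opposing changes. On untreated paper NAD+ falls, by something like 40% in two days at room temperature. In water it can then rise two- to threefold over a couple of months, even frozen. Enzymes probably survive drying and produce it from related metabolites, and the red colour tells you that protein has eluted.

Approximately, reading = true concentration × card retention × uncorrected extraction recovery × eluate fold change. A hypothetical cow at 10 µM, with retention and recovery together of 0.7 and a 2.6-fold rise, would read about 18 µM. High results therefore cannot clear a herd. Standard added at thawing misses everything that happened earlier, and the rise is too uneven for one correction factor.

1. Set the existing extracts aside for this decision. Use the spare spots only if you can validate their time in the drawer, where heavy loss is likely. Otherwise, rely on next month's calvings.
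2. Collect on guanidinium-coated cards, such as DMPK-B, to inactivate enzymes from the outset. Dry them, transport them chilled and extract promptly. Expect roughly a fifth to disappear if they wait a month at 4 °C.
3. Elute in water that already contains the labelled standard. Analyse at once, or add two volumes of acetonitrile before freezing. Stopping the enzymes before storage is the change that matters most.
4. Validate cards and extracts separately, using several cows, including some with low NAD+. Measure portions at the start and after your actual holding times. Calculate 100 × stored concentration / initial concentration, and reject conditions giving either less than 85% or more than 115%.
5. Extract paired liquid blood immediately and compare it with the complete card procedure, particularly around your follow-up threshold.

Do not skip the last two steps. The mechanism is unconfirmed, and the size of these changes is not established for cattle or for deficient animals.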